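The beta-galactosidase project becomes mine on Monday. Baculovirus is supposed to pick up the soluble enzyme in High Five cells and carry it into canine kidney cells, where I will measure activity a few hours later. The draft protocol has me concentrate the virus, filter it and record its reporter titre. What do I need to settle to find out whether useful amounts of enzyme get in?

I should filter while the supernatant is dilute and leave the concentrate alone. For mCherry-loaded baculovirus from Sf21 cells, final filtration severely reduces protein delivery to HEK293T cells with little change in titre. My enzyme and cells are different, so I will treat that as a risk, and one that is cheap to avoid in a same-day assay. I will judge handling by delivered activity alongside titre, which only reports gene transfer. On Monday I will put the clarified harvest through 0.45 µm PVDF, concentrate it aseptically, and use it unfiltered.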